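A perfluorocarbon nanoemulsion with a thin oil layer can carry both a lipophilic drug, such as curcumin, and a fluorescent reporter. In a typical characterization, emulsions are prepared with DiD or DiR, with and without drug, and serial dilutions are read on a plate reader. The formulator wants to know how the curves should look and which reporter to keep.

Each reading equals blank plus dye amount times brightness. For identically made emulsions at equal dilution and gain, nominal dye amount cancels, so R = (loaded − blank)/(drug-free − blank) gives relative brightness. Spectral separation cannot guarantee R = 1, because it excludes only absorption and resonance energy transfer, while drug and dye remain crowded together. Expect curcumin to lower DiD's curve and leave its close homologue DiR essentially unchanged. Evidence is limited, so measure R for both. Keep DiR if R matches 1 within batch variation, and otherwise calibrate each formulation separately.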